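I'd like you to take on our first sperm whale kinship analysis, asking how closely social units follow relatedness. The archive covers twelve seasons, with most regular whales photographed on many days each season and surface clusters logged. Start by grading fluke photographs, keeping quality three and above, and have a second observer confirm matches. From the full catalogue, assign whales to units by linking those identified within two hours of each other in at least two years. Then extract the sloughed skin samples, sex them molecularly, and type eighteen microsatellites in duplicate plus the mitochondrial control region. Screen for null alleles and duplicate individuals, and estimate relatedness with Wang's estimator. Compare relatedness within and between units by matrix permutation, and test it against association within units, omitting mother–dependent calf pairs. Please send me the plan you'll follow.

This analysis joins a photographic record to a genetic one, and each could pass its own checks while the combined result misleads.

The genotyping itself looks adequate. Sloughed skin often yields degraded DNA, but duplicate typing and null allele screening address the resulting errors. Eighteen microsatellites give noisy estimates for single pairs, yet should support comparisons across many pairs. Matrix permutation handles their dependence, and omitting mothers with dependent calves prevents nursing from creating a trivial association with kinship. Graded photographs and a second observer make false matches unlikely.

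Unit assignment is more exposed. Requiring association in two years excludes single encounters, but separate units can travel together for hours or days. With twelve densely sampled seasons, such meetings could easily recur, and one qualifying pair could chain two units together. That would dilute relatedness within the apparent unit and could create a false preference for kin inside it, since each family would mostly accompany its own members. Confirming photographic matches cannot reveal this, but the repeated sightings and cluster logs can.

Would it be enough to remove occasional encounters from the pooled record? Suppose two units lived apart for six seasons and then gradually became inseparable. Links never expire, so many strong links would join them, and they would be treated as one unit for all twelve years. Two matrilines that often separate could be hidden in the same way. I cannot tell whether either occurs here without looking at individual years.

None of the planned controls would show it. The second observer would confirm identifications that really are correct, and duplicate typing would confirm sound genotypes. Matrix permutation takes the unit labels as given. Omitting dependent calves with their mothers leaves all the other relatives in each family. Even a search for single bridging links would find nothing wrong, because all these checks ignore when the whales were together.

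I will follow your photographic and genetic methods with two changes. First, before seeing genotypes, I will calculate daily half-weight indices within each provisional unit for every well-observed year, treating modularity above roughly 0.3 as a sign of subdivision. Where subsets move from separation to sustained company, I will keep the original units and date the merger. Where association fluctuates, I will keep one unit and label its subsets. Second, because no firm cutoff separates those cases, I will run both kinship tests with the subsets pooled and split.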